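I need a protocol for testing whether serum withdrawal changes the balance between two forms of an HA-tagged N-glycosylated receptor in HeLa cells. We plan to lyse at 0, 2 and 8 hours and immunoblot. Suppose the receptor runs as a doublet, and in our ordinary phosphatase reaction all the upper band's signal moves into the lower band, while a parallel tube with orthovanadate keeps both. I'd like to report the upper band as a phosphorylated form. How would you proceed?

Report the upper band as a phosphorylated form, and run the time course with your ordinary phosphatase treatment.

Phosphatase tests on glycoproteins can mislead when the bands stay apart. In cultured human cells, an N-glycoprotein doublet can resist phosphatase and PNGase F separately and still merge with the two together. In your case, phosphatase alone moves the upper band into the lower one, and the inhibitor blocks that change. The enzyme therefore acts on your receptor in your buffer, and its effect is visible with the glycans attached. The usual reading holds.

1. Seed matched wells for the three time points, and withdraw serum on a staggered schedule so that you can harvest them together. Plan three independent experiments.
2. Wash the cells in cold buffer and lyse them on ice with protease inhibitors. Set aside the portion for your usual phosphatase reaction, and immediately add phosphatase inhibitors to the rest.
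3. Clear the lysates by centrifugation and measure their protein concentrations.
4. Treat the reserved portion with phosphatase as you normally do. This lane marks the position of the dephosphorylated receptor.
5. Load equal amounts of protein on the gel you normally use to separate the pair, transfer, and probe for HA. Image within the detector's linear range.
6. Subtract the background from each band. For every time point, divide the upper band's signal by the sum of the upper and lower signals. This gives the share of receptor in the shifted form, even if the total amount changes during starvation.
7. Compare the shares at 2 and 8 hours with the starting share from the same experiment.

Plot those values against time without serum, and label the axis "fraction of receptor in the phosphorylated upper band".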